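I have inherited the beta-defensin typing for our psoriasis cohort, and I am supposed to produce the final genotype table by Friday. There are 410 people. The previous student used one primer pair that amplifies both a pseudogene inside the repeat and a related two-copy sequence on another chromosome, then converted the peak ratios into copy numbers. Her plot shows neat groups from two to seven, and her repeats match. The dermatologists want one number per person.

A quick table headed "Copy number" would present some fours as certain threes. Her assay counts amplifiable copies, and pseudogenes collect poorly catalogued variants. If one lies under a primer, that copy can vanish, leaving the sample in the middle of the next cluster down on every repeat. The neat plot therefore tells me only about precision.

For Friday, I will enter the observed integers under "Copies detected by single-locus paralog ratio test." My footnote will read, "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." I will explain that three means probably three, possibly four, and I will not add copies on a hunch.

To confirm the calls, I need multiplex ligation-dependent probe amplification across the repeat's functional genes, including on the best-clustered samples. I will tabulate her call minus the new call and look for a group at −1. For those people, I will amplify from outside her primer sites, clone, sequence and test whether variant clones fail in her assay. Wherever the independent markers agree, I can drop the caveat.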